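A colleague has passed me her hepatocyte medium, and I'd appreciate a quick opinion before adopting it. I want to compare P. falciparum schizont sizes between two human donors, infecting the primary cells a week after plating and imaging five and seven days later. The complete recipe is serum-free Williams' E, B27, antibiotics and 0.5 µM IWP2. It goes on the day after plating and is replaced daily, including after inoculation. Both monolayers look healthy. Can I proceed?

Yes, use the recipe as written. Borrowed hepatocyte media cause trouble when they combine several signaling compounds chosen to preserve differentiation. The familiar five-compound maintenance cocktail, for example, is poor for schizonts even though some of its components help on their own. A recipe like that needs testing against its base and its best ingredient.

Yours has IWP2 as its only pathway inhibitor, so there is no such combination to take apart. IWP2 in B27 medium favors schizont size, which is your endpoint, and your schedule already keeps it present after infection.

Carry on with an ordinary donor comparison. Plate both donors side by side, give them the same sporozoite batch, and keep staining and imaging settings identical. Measure HSP70-defined area for about 100 schizonts per well on each imaging day, then compare donor medians across at least three independent experiments. Report schizont counts separately, and count host nuclei so that a thinning monolayer isn't misread as a difference in support for growth.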